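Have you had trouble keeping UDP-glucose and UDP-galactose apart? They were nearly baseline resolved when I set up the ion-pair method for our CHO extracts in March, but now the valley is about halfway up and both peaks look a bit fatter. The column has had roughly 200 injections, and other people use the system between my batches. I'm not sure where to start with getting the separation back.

This pair is difficult because they're epimers, so even a small loss of efficiency fills in the valley. With both peaks fatter after 200 extract injections, my first bet is a fouled guard or column inlet, followed by extra dead volume from someone replumbing the system.

Start by injecting a mixed standard in fresh mobile phase and comparing widths, retention and pressure with March. If it looks as good as it did then, the extracts are responsible, so inject less and dissolve them in starting buffer. Otherwise, work through these in order:

- Run briefly without the guard, using standards only. If resolution returns, replace the guard.
- Check for wider tubing, a different loop or flow cell, and badly seated column fittings. Dead volume broadens early peaks most. Confirm that the detector sampling rate and response time are unchanged too.
- Wash the column with about 20 column volumes each of 5 to 10% methanol in water, then 50%, then high organic, and step back down. Removing the buffer first prevents precipitation. Allow at least 50 column volumes to reload the ion-pair reagent, continuing until retention is steady.
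- If retention has shifted as well, check buffer pH, ion-pair concentration and column temperature, and flush other users' solvents from every line.

If the peaks stay broad, try a new column of the same type. Restored resolution tells you the old one is worn out, which is plausible after 200 injections of cell extract. If you need a little more separation, lower the organic content by a percentage point or two, or hold the gradient flat where the pair elutes. Should it remain marginal, porous graphitic carbon or high-pH anion exchange are good alternatives for nucleotide sugars, though both need some development.

Keep the column for this method alone, take it off between batches, and begin each batch with the mixed standard, aiming for a resolution near 1.5.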